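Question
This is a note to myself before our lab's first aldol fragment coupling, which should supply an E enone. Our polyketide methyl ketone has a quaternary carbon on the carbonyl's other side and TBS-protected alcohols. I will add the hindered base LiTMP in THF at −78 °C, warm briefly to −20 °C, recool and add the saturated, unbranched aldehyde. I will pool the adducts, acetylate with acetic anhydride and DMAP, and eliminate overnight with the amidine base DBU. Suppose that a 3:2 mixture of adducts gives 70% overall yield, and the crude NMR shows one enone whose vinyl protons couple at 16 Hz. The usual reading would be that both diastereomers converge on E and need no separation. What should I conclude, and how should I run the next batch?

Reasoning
A 16 Hz coupling tells me that the enone is E, but does it tell me that both adducts made it? I would see the same single enone if only one reacted while the other decomposed or was lost in the workup.

The yield tests that. The major adduct is only 60% of the mixture, so it cannot supply a 70% overall yield alone. If that figure is counted from the ketone, any loss in the aldol step makes the argument stronger. Taking the numbers as reasonably accurate, both contribute, although I have not shown that they do so equally well.

Is there a structural reason for them to behave differently? A methyl ketone creates just one new stereocentre, at the carbon bearing the hydroxyl, and leaves a CH2 beside the carbonyl. Elimination erases that centre. Either epimer can lose acetate through the enolate with its large groups apart, so both should favour E.

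Could the two adducts be something other than those epimers? The quaternary carbon rules out enolisation and epimerisation on the ketone's other side, and the unbranched aldehyde has no alpha stereocentre to scramble. A TBS group might migrate during the warming, but isomers with silyl groups in different places should end up as different products, which fits poorly with one enone in this yield. Aldehyde self-condensation would give an enal with a single vinyl proton, so it cannot explain my coupled pair.

Overnight DBU might move the double bond out of conjugation, and that isomer could also show a large trans coupling. However, its vinyl signals would lie well upfield of a conjugated enone's, and the saturated chain offers no further conjugation to reward the shift. Nothing I have observed points that way.

None of the alternatives holds up, and I am confident in the usual reading that both diastereomers converge on the E enone. Separating them would spend material on a stereocentre I am about to destroy. I will run the next batch unchanged, pooling the adducts, acetylating and eliminating with DBU.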